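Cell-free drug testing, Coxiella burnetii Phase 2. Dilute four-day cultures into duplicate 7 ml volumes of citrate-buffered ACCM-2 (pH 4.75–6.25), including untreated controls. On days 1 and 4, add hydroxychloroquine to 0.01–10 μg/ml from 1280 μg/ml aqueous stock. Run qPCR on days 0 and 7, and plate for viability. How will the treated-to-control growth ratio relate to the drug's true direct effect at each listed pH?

Hydroxychloroquine is a weak base that raises vacuolar pH, so the first question is whether it could also raise the medium's pH and alter Coxiella growth indirectly. The top dose, 10 μg/ml, is roughly 25–30 μM, or at most about 60 μM after two additions. Even as the free base, taking up two protons per molecule, it would consume only about 0.12 mM of acid. ACCM-2 contains roughly 30 mM citrate, which buffers across this range, so the shift would be around 0.01 pH unit, and less with the usual sulfate salt. A shift of a tenth of a unit or more would be needed to matter. Vacuoles are alkalinised because the drug accumulates in a tiny acidic volume, and no such concentration occurs in bulk medium.

Dilution by the stock is similarly minor. Each top dose adds about 55 μl to 7 ml, totalling roughly 1.6%, which is too little to change nutrient supply or growth appreciably.

Growth itself will probably be weaker toward pH 6.25, narrowing the window for detecting inhibition. However, controls at the same pH account for that baseline, and plating distinguishes killing from stasis where persistent DNA would leave qPCR ambiguous.

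The treated-to-control ratio should therefore track the drug's true direct effect at each pH, without meaningful distortion from medium alkalinisation. A ratio near one indicates little direct effect where controls grow, and a dose-dependent fall indicates real inhibition at that pH. It does not measure any additional effect of raising vacuolar pH in infected cells.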